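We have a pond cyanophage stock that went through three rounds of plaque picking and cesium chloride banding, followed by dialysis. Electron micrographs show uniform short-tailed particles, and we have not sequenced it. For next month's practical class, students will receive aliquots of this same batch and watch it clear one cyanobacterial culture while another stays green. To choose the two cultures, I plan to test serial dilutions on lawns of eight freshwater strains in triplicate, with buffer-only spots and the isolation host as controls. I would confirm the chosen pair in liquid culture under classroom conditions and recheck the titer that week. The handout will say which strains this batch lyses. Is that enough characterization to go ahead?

What could make a culture clear, apart from infection by this batch? Cesium chloride is toxic at banding concentrations, but you have dialysed it away, and any residue would fade quickly along the dilution series. The same goes for lysins or bacteriocins carried over from the original lysate, which banding should largely have removed anyway. A heavy phage dose can also kill without multiplying, but that gives clearing only in concentrated spots, whereas productive infection gives separate plaques at high dilution. Your design already distinguishes these, and the buffer spots cover damage from the liquid itself.

Could there be a second phage in the tube? Uniform particles don't exclude a lookalike, and the propagation host could have released a prophage after plaque picking. That would matter if you were assigning a host range to one named virus. Your handout describes this batch, however, and the students receive that same batch, so the statement holds whichever particle does the lysing. Sequencing would not change your choice of cultures.

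I also wondered whether lawns would mislead you about flasks. Light, temperature, cell density and the salts needed for adsorption can all alter the outcome, and a strain that plaques nicely may clear too slowly for a class. But you are confirming the pair in liquid under classroom conditions, which tests exactly what the students will see, including whether the resistant culture stays green.

That leaves storage. Purified phage can lose infectivity after dialysis, particularly if the buffer is short of divalent cations, and micrographs would not necessarily show it. The isolation host tells you whether the stock is active during the screen, and the titer that week catches any later decline. It is possible that none of the other strains will be susceptible, since cyanophages often have narrow host ranges, but then the isolation host simply becomes your clearing culture.

Each concern is either covered already or irrelevant to the claim you are making. I am confident this is enough characterization for the practical, so go ahead as planned.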